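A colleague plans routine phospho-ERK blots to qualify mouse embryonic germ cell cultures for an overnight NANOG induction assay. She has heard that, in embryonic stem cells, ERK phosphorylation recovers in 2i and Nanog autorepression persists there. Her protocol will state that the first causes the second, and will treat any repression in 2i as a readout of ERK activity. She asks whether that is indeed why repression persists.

It is the leading explanation, but CHIR99021 might also sustain repression without ERK, perhaps through β-catenin. The observations in E14Tg2a cells are firmer. CHIR99021 elevates phospho-ERK, which recovers after about eight hours in serum-free 2i/LIF, whereas 1 µM PD0325901 alone in serum/LIF suppresses it for a day and eliminates autorepression.

Findings vary among laboratories, and her cells are another type, so she should blot both conditions beside uninhibited serum/LIF, 2 and 24 hours after feeding. She should drop the proposed readout and test dependence in serum/LIF with and without PD0325901.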